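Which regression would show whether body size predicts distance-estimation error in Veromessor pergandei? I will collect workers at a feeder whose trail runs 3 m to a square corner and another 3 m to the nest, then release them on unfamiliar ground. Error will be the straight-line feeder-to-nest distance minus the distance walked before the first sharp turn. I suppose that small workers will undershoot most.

**Best answer:** Taking the first turn as the ant's guess at the nest is usual, and reasonable on straight routes, but your corner makes it produce a spurious undershoot. Expect that turn about half to three-quarters of the way along the outer leg. Path integration, the ant's ongoing estimate of position, triggers a switch to roughly the inner leg's bearing, and scatter follows only a second turn. Any regression would therefore relate size to the switching point.

Fix the response variable first. Take five-minute recordings that extend past both turns, and divide them at direction changes exceeding 60° for 20 cm or more. Measure headings from each segment's start. Test for clustering with Rayleigh's Z = nr², using the number of workers and their mean resultant length, and compare directed segments' 95% confidence intervals with the inbound legs. Matches are reorientation, while scatter or movement back towards release marks probable search.

Then overlay the route with the feeder at the release point. Regress the gap between probable search onset and the overlaid nest on body size, and report it as error in where search begins.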